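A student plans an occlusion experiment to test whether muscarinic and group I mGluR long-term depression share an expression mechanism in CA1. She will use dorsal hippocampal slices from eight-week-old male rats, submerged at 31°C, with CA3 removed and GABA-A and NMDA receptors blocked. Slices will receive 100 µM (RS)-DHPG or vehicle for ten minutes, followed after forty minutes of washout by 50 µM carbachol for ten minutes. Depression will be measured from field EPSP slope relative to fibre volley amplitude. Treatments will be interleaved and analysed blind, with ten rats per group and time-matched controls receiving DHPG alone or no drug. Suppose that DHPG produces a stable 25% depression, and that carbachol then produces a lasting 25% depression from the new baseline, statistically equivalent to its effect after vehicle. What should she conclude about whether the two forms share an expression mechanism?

Two successive depressions of 25% leave the response at about 56% of its original size. It is tempting to read this as independence, since carbachol worked just as well after DHPG as after vehicle. Separate mechanisms would indeed give that result, for example if one drug reduced glutamate release and the other removed AMPA receptors.

Now suppose that both drugs remove AMPA receptors by exactly the same route, and that each brief application removes a quarter of those present. DHPG takes 100 receptors down to 75, and carbachol takes 75 down to about 56. The recordings would look the same.

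Occlusion separates these possibilities only when the first treatment has exhausted the process, which is why the classical experiment repeats induction until nothing more happens. This student gives DHPG once. The depression is stable, but that shows only that it persists, and says nothing about how much capacity remains. Nor does a high concentration guarantee saturation, because receptor desensitisation or the short exposure may end induction while plenty of removable receptors remain.

Her other controls do their jobs. The time-matched slices account for rundown and for any drift in the DHPG effect. Dividing by the fibre volley guards against changes in axon recruitment, removing CA3 limits bursting, and the blockers exclude contributions from fast inhibition and NMDA receptor plasticity. Statistical equivalence also means that she has more than a mere failure to find a difference. None of this, however, tells her whether a second dose of DHPG would have produced another 25% depression. If it would, the same reasoning would force her to say that DHPG does not share a mechanism with itself.

She can therefore conclude with confidence that one DHPG treatment does not occlude carbachol depression, but the question of a shared mechanism remains open. To answer it, she should repeat DHPG, with washouts, until the lasting depression stops growing, and then compare carbachol with one further DHPG application in interleaved slices. If DHPG adds nothing while carbachol retains its full effect, she will have good evidence that the mechanisms are at least partly distinct.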